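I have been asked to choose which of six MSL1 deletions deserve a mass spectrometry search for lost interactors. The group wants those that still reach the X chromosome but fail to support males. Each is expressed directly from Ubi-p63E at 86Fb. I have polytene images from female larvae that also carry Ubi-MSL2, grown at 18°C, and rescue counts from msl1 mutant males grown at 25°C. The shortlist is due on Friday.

I could simply join the two tables, but "binds yet fails to rescue" only means something if both assays had comparable amounts of protein. Co-expressed from this promoter and site, MSL1 and MSL2 can be more abundant at 18°C, the reverse of what my GAL4/UAS habits suggest. A weak binder might coat the X in the cold because there is so much of it. I would then be hunting for a lost interactor to explain an ordinary binding defect.

The evidence covers one genotype at one site, with no established size, so I need my own measurements.

1. I will raise each genotype at both temperatures and blot the material behind each assay, including female third-instar salivary glands for the spreads.
2. I will probe for MSL1 and MSL2, with wild-type males alongside. Two Ubi copies can already supply up to roughly triple the normal MSL1. I cannot rely on MSL2 to limit the excess, since it shares the promoter and rises with extra MSL1.
3. I will read the bands against a twofold dilution series and calculate R = (signal/loading control at 18°C) / (signal/loading control at 25°C). A confidence interval for log R above zero, across independent rearings, supports an increase.
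4. If we need the cause, I will measure transgene RNA, test an unrelated Ubi reporter at 86Fb, and blot without the partner transgene. The shortlist can do without this.
5. I will repeat the candidates' spreads at 25°C beside full-length MSL1, with copy numbers matched. I must also remember that the females' added MSL2 can itself conceal an MSL1 defect.

The fifth step decides the shortlist, so those crosses go in today. If R is near one, temperature-driven dosage becomes an unlikely explanation. Friday's list will be marked provisional until I know which deletions still bind at 25°C.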